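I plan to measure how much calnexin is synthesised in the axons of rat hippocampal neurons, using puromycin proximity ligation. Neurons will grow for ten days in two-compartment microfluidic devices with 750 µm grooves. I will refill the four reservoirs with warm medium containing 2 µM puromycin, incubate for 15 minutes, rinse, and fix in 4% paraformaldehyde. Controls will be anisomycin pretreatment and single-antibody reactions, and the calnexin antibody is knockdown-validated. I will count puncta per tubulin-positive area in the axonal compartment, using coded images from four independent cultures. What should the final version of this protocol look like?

My signal requires only that a puromycin antibody and a calnexin antibody sit within a few tens of nanometres. Calnexin is itself a chaperone that waits beside the translocon and binds newly made glycoproteins. Old calnexin next to somebody else's puromycylated chain could therefore give a perfectly good punctum. Anisomycin would remove that signal, single-antibody reactions would be blank, and a prolonged knockdown would remove it too, so all my controls could pass while I measured general ER translation. I cannot predict the size of this contribution, but it could dominate, especially if my antibody recognises the cytosolic tail that most truncated chains lack.

Puromycin also releases the chains it labels. With drug in all four reservoirs, products made in the soma are free to travel. Diffusion over 750 µm in 15 minutes should be slight, but fast transport could just cover that distance, and restricting the drug costs nothing. Dendrites rarely cross grooves this long by ten days, and such a brief, low dose is unlikely to damage axons enough to distort the tubulin area.

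I will grow the cultures as planned, but add 2 µM puromycin only to the axonal side, keeping the somatic reservoirs higher. I will also give sister devices a calnexin translation-blocking morpholino or a mismatch control in both compartments for only a few hours beforehand, short enough that the long-lived mature protein remains, as judged by calnexin staining. After the 15-minute pulse I will rinse, fix in 4% paraformaldehyde, and count coded images from four cultures alongside the existing controls. Only the puncta lost with the morpholino will count as calnexin synthesis. If the signal persists, I will be unable to separate failed delivery from chaperone proximity, and will not report it as local translation.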